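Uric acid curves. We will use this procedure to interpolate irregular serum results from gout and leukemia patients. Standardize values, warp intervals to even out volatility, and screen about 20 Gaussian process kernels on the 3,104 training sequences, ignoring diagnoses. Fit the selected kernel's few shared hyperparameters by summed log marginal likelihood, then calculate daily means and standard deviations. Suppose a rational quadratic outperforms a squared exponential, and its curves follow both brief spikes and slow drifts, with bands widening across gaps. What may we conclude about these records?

I start with what these kernels assume. They suit stationary signals, whose variability and timescales stay the same throughout, sampled at times unrelated to their values. Uric acid can sit quietly for months and then swing within days during treatment, when clinicians also test more often. That could make a single smoother flatten spikes, but the warping addresses this mismatch, and the rational quadratic mixes length scales. Since the curves follow both spikes and drifts, the remaining mismatch doesn't look large enough to defeat interpolation.

I also wonder whether tuning by something other than marginal likelihood would give different curves. Cross-validation would probably shift the settings a little. However, marginal likelihood already balances fit against complexity, and a few shared hyperparameters are tightly constrained by 3,104 sequences, with little room for luck in choosing among 20 kernels. To change the reading, another criterion would have to favour a single timescale despite the visible spikes and drifts. More likely, it would alter the curves modestly within gaps, where they are already marked as uncertain.

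I would conclude that these records, even in warped time, are better described by variation over several timescales than by one smooth scale, and that the rational quadratic gives a reasonable daily representation for further analysis. The widening bands are the expected behaviour of the model and express its uncertainty, without proving exact calibration or recovering spikes that nobody sampled. Because diagnoses were ignored, the fit doesn't yet say how gout and leukemia differ.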